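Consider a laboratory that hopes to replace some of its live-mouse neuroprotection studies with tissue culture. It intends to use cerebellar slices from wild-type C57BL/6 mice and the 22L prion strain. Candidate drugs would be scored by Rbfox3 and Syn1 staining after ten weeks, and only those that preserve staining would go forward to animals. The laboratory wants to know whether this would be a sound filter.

A quick screen risks rejecting every good drug, since none can preserve staining that the untreated slices have yet to lose. In CD1 cerebellar slices given RML, prions reach a plateau near day 77, while neuronal and synaptic loss becomes detectable only around day 140. The best bet is that the wait comes from prions multiplying at their live-mouse speed, with degeneration following weeks after they level off.

With another mouse line and strain, suspect a similar delay and measure it. Titrate the inoculum and divide each of two preparations among three groups: infected and untreated, exposed to uninfected homogenate, and infected with a known anti-prion compound added. Quantify stained area in the granule layer on days 84, 112, 140 and 168. Days 140–168 make a sensible first try, so put most replicates there and hold spare slices for later.

Look for a harvest at which infection lowers staining relative to same-age controls and the reference compound rescues it. The laboratory should allow at least 24 weeks for this pilot and adopt the filter only once it has such a date.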